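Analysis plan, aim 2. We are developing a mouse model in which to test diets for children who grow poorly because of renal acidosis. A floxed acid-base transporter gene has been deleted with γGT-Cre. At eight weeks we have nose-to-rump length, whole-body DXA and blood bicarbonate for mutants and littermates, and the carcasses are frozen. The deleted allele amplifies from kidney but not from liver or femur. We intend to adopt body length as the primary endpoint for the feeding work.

The conventional analysis would compare lengths by genotype and cite the negative femur as proof of an intact skeleton. However, γGT-Cre can recombine in the spine while sparing long bone, which has a different embryonic origin. Wedged or fused vertebrae could then shorten a mouse in a way that no diet would correct.

Before adopting the endpoint, we will do the following.

1. We will run excision PCR on lumbosacral vertebrae, spinal cord and tail vertebrae from several mutants, including any deformed ones. Muscle will serve as the screen for germline deletion.
2. We will radiograph every carcass and tabulate curled tails, wedging and fusion by genotype.
3. We will analyse limb length and density apart from spinal and whole-body values.

If the spine is positive, body length and total density will be labelled potentially confounded. The endpoint will become femur length, interpreted alongside bicarbonate, minerals and hormones.

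Evidence for this spinal activity is limited to one floxed gene, and deletion may be harmless in cells that never use our transporter. We will check that overlap with a Cre reporter and expression staining.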